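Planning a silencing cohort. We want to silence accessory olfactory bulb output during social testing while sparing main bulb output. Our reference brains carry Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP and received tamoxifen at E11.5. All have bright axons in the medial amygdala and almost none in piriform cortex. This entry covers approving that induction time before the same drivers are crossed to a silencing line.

Hold approval until you know whether main bulb mitral cells are also captured. This reporter barely shows them, but the silencer is a separate transgene and may work in them perfectly well.

1. Repeat the E11.5 induction with ROSA26-TRE-mGFP, keeping drivers and dose fixed. This matters most, because it changes only the readout. Expect main bulb projections to appear alongside accessory ones.
2. Induce the tdTomato cross at E12.5, when mitral tagging peaks. If piriform cortex stays dark even then, its darkness at E11.5 cannot establish that mitral cells are spared.
3. Map recombination across induction times with Tau-mGFP-nLacZ, whose nuclear label depends directly on Cre.
4. Follow any newly visible axons back to labeled bulb neurons, since locally labeled cortical cells can mimic input.
5. Reject the schedule as accessory-specific if either tracer shows a real main bulb projection. Otherwise, a deficit in ordinary smell could be mistaken for an accessory bulb function.

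Additional reference brains cannot replace these steps, because each carries the same blind spot.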